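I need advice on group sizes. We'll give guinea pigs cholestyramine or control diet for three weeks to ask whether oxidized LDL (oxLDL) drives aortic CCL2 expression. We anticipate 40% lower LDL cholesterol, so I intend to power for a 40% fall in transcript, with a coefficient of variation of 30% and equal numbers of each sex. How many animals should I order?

Your effect size borrows the percentage change in a total and applies it to a modified component. That transfer assumes a constant degree of modification. Any increase eats into the contrast between groups.

For illustration, 60% as much LDL with 1.5 times the oxidation leaves 90% of the oxLDL. A quarter of the planned effect needs roughly sixteen times the animals, so you could easily get a false negative. In wild-type mice on short-term 4-aminopyrazolopyrimidine, the cancellation can be virtually complete, with LDL halved and its oxidation nearly doubled. That finding is thinly supported and has no established cause, so your drug and species may differ.

Order only a pilot group for now. Collect plasma with EDTA and antioxidants, and measure oxidized phospholipid (E06 antibody) and apoB in equal volumes against native and oxidized LDL standards. Base your effect size on the fall in oxLDL per mL. If that is within assay and control variation, find a way to lower oxidation too before sizing the main experiment.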